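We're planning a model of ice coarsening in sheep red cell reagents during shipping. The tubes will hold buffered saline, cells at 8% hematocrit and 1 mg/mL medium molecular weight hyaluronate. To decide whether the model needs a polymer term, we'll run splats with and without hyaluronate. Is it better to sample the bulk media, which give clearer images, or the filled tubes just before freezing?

**Best answer:** Your two sampling points are separated by the addition of an ingredient. A property measured before such a step may not survive it, because the newcomer can alter how everything else behaves.

In your process the newcomer is the cells. Hyaluronate has no evident effect on grains in plain saline, but at your hematocrit it makes them substantially smaller, for reasons still uncertain. Relying on bulk media, you would probably drop the polymer term and overpredict coarsening.

Sample the filled tubes, since a polymer that shows no inhibition alone can show it with cells. Prepare them with and without hyaluronate, using washed cells matched at 8%, and run the two bulk media alongside. Use at least three independent fills. Comparing the pairs will tell you whether the effect depends on cells, but base the polymer term on the pair that contains them.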